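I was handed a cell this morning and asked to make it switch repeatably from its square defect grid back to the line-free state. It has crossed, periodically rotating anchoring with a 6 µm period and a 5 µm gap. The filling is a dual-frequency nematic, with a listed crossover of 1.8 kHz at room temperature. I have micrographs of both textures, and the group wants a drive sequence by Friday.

A quick job would mistake a dark cell under low-frequency drive for an erased one. The bulk can stand upright while the network's structure survives, because an energy barrier separates the textures. Pieces of grid can then return at switch-off, and extra voltage is no dependable fix. I need to break the lines up first.

I will start by confirming the crossover at the stage temperature, finding where the field's aligning effect reverses. Although the dielectric anisotropy vanishes there, driving nearby causes strong director fluctuations that disrupt the network.

If the listed value holds, I will apply 8 Vrms at 5 kHz and sweep to 1 kHz at constant amplitude, initially over tens of seconds. Warming raises the crossover, so a sweep should catch it where a fixed frequency might miss. I will watch for fluctuations and breaking lines. If lines survive, I will slow down or add a little voltage, which this fairly thick cell may need. Heating goes roughly as frequency times voltage squared, so I will keep both modest.

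Next I will hold at 1 kHz until the cell is mostly vertical and clear of lines, and switch off. My verdict comes after relaxation, with and without polarizers, since crossed polarizers can hide fine lines. I can accept a few boundaries between shifted domains, but no periodic patches.

To test repeatability, I will rewrite the square grid using low-frequency drive followed immediately by drive well above crossover, at roughly 14 to 20 Vrms. Going straight to high frequency would give me a diagonal network instead.

The support for this reset is qualitative, and the best speed is unknown, so I will count failures over repeated cycles. If lines always remain, I must check that the line-free texture really has the lowest free energy and that anchoring defects do not require them.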